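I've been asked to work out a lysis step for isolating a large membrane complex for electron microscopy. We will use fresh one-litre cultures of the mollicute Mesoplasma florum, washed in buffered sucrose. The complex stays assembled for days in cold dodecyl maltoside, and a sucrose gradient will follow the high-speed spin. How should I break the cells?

The obvious worry is that detergent will pull the complex apart, but it lasts for days in this one.

What gives me pause is that I'm collecting by size, so anything left in large pieces by an incomplete breakdown will come along. In Gram-negative preparations, lysozyme probably misses some sheltered peptidoglycan, which keeps OmpA-like proteins clustered until the extracted pellet is digested. That requires a wall, however, and mollicutes make no peptidoglycan. There is nothing here to digest or to act as a tether.

Ordinary detergent lysis will do. I'll extract on ice in 1% dodecyl maltoside with nuclease, magnesium and protease inhibitors, clear the debris, pellet the complex, and put it straight on the gradient.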